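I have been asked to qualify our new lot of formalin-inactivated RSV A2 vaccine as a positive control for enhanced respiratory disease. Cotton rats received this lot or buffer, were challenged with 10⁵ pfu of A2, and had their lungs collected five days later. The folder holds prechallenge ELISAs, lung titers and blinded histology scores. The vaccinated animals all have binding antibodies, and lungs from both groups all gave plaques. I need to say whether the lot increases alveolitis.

Scores like these arise when a primed immune system meets virus replicating in the lung. A potent vectored prefusion F vaccine prevents that meeting, since almost every seroconverter resists matched challenge, even at tenfold the inoculum. For such a vaccine I would need a subgroup B challenge together with doses at the edge of seroconversion.

These rats, however, have both antibodies and culturable lung virus, so the matched challenge has already supplied the animals I need. I will compare alveolitis between the vaccine and buffer groups as usual.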